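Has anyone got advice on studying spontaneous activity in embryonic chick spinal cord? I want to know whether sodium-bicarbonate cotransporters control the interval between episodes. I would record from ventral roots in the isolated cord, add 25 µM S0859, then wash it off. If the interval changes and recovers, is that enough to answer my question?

Those episodes arise from a network driven partly through GABA-A receptors, so losing that signalling could reversibly alter their timing. At 50 µM, S0859 blocks postsynaptic GABA-A responses within minutes in mature hippocampal cultures. Whether it does so at your dose in embryonic cord is not established.

Record neuronal responses to focal isoguvacine, with tetrodotoxin stopping spikes, before and during your planned exposure. If they fall, the drug cannot answer your question. Credit the transporters only if they hold and an independent manipulation, such as genetic deletion, agrees.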